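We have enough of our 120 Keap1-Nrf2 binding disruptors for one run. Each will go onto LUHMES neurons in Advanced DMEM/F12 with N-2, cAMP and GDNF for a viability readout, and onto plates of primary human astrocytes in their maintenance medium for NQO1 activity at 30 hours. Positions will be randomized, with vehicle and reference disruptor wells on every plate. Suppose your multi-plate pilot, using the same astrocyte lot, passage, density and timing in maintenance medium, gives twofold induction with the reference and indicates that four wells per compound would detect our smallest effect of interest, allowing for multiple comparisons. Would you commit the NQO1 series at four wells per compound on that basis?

We get one run, so we need to know whether the pilot measured the signal and noise that the real plates will have. Astrocyte lot, passage, density and timing all match, which removes the main reasons for primary cells to respond differently between experiments. The pilot also spanned several plates, so our variance estimate doesn't rest on one unusually tidy plate.

We might hesitate over the medium. Advanced DMEM/F12 contains antioxidants and albumin, which could shift basal Nrf2 activity or free compound concentration, and cAMP changes astrocyte phenotype. But that medium goes only on the neurons. Our astrocytes stay in maintenance medium, exactly where the reference gave twofold induction. The difference could matter when comparing potency between cell types, but it leaves the NQO1 power calculation intact.

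Next we consider the move to 480 test wells. Randomization keeps edge effects and dispensing order from systematically following particular compounds, while vehicle and reference wells on each plate let us account for plate shifts. Those controls sit in separate wells, so a test compound has no ordinary route to moving its own baseline. The extra opportunities for false positives are already covered by the multiplicity allowance.

Could our compounds behave differently from the reference? Many will be weaker, but we powered for the smallest effect of interest, so we aren't assuming they all reach twofold. Some may enter cells poorly or injure them, and so yield little NQO1 activity at 30 hours. Those would be real limitations of the compounds at that dose, and extra replicates would simply measure them more precisely. The reference also shares their intended mechanism, so we know these cells have room to respond to disruption of Keap1-Nrf2 binding.

With a pilot this closely matched, there is little risk that the series is underpowered, and we would commit it at four wells per compound as planned.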